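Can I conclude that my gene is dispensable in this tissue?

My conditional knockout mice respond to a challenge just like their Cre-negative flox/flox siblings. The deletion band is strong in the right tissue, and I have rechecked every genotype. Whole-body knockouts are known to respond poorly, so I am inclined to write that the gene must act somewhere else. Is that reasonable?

**Best answer:** Only if your controls actually express it. A loxP insertion occasionally inactivates a gene everywhere, leaving you comparing two knockouts while every PCR looks right. This has been described for Atf4 MGI:4360510, where the cassette spoils the first splice donor and homozygotes lack ATF4 without Cre, although that evidence is limited to one colony and one assayed tissue.

Breed true wild types and floxed homozygotes from Cre-free heterozygous parents. Give both a stimulus that raises the protein, and use an independent marker to show that they responded. Blot your tissue, including Cre-positive samples. After background and loading corrections, express the Cre-negative homozygote signal as a fraction of wild type. Meanwhile, sequence through the insertions and look for altered splice sites.

If expression is within the wild-type range, the mice are otherwise normal, and Cre removes the protein, your negative result is credible. With partial expression, repeat the challenge with wild types included. With essentially none, your experiment never tested the tissue's role, and you need a working conditional allele or local knockdown.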